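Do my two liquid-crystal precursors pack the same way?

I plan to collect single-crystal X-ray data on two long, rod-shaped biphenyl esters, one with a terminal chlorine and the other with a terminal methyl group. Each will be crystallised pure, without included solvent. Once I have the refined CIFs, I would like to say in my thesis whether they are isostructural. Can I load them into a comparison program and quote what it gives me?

Best answer: You also need to see which molecules the program matched. With rods like yours, the default 15-molecule cluster in Mercury's Crystal Packing Similarity tool can sit inside one double layer and match completely, even when the layers stack differently. XPac can report 3-D similarity from alternate molecules, since that subset repeats in three dimensions whatever lies between. Neither result proves isostructurality alone, so use both programs and inspect their matches.

Start in XPac, selecting corresponding core atoms and keeping the default settings. If it finds a 3-D match, confirm that no molecule has been skipped.

In Mercury, allow molecular differences and request 20 molecules, with tolerances of 20% on distances and 20° on angles. Now rotate the overlay and make sure that molecules superimpose beyond a double layer. This matters more than the score. If the cluster doesn't reach that far, try 30 and look again, though large molecules may overwhelm a desktop computer.

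Examine anything borderline, as unsuitable cutoffs in either program can produce doubtful matches and near misses. Put the cells in a common setting too, and investigate any doubled axis.

This pairing is workable for single-component chalcones with small substituents. Its performance on biphenyl esters isn't established, and even 30 molecules are not guaranteed to suffice. To check your case, run 15, 20 and 30 at fixed tolerances beside a known isostructural pair, which should match throughout. Should your match become incomplete, view the unmatched molecules, because the count can't separate different packing from poor tolerances. Reject isostructurality for clear differences. For near misses, loosen the tolerances slightly and reassess.

If the stacking or intervening molecules clearly differ, claim only the shared layer or subset. If XPac includes everything and a complete overlay holds beyond a double layer, write "isostructural" and give the atoms, tolerances, number matched and root-mean-square deviation.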